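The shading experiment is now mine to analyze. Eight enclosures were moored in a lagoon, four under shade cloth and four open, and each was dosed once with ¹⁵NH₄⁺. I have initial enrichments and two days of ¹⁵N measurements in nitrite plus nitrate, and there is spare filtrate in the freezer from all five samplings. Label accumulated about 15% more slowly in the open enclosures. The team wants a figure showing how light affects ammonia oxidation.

Normally I'd divide accumulation by the initial enrichment, but that treats ammonium's labeling as fixed for two days in water full of algae and grazers. Sunlit algae may draw down the tracer faster while recycling refills the pool with unlabeled nitrogen. That alone could produce 15%, and all four open enclosures would agree.

The frozen filtrate is therefore my priority. I'll have ammonium concentration and its ¹⁵N fraction, F, measured for every enclosure and sampling. I'll integrate F over time using trapezoids and divide by the duration to get its mean. Then my rate is the increase in product ¹⁵N divided by (duration × mean F). If ammonium concentrations diverged, I'll compare first-order constants as well.

Parallel ¹⁵NO₂⁻ incubations could provide an estimate independent of F, though algae may consume nitrite, so I'd need to see its lost label recovered in nitrate.

I'll attribute the difference to oxidation only if it outlasts the correction. If the filtrate is unusable, the axis will read "apparent rate," and the caption will say that unequal label dilution could explain the contrast.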